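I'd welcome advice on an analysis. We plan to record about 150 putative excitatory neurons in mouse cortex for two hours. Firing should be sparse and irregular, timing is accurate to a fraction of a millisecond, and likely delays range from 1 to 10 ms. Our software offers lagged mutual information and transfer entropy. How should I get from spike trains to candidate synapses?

Both options respond to more than the thing you want. With any such measure, cases rich in the other ingredient get mistaken for the real thing. Staining for bacterial material in the colon signals leakage in macaques, for instance, yet healthy green monkeys stain strongly with an intact lining, possibly because their cells retain it.

Your other ingredient is anticorrelation. Both measures reward a spike that is followed by unusual quiet in another cell. Simulations suggest that these pairs can fill much of the upper tail among excitatory neurons, while mostly being unconnected. They would add false synapses, and a stricter cutoff would lose true ones.

Give each score a sign before thresholding. With your precise timing and mixed delays, begin by scanning lags in bins of about 1 ms, because excitation can look negative at the wrong lag. Take the sign at each pair's cross-correlation peak, note what share of the tail is negative, and retain only the positive pairs. This pairing of steps is untested, so check it and set your cutoff on simulated networks with similar rates and delays.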